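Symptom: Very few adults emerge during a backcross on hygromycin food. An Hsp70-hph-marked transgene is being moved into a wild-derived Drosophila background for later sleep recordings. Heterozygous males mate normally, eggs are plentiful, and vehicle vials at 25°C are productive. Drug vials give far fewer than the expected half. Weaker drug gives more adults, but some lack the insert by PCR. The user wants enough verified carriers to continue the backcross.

**Likely cause.** The carriers may be making too little resistance protein. Uninduced Hsp70 can provide enough for G418, puromycin or blasticidin while falling short for hygromycin B. Diluting the drug then relieves carriers and non-carriers alike. Because the requirement depends on marker and insertion site, test induction and concentration together.

**Remedy.**

1. Dry vials containing 8 mL of food overnight. Pierce about 20 holes to three-quarters depth, apply 160 µL of 50-fold aqueous drug, and wait 48 hours.
2. Cover a range of doses plus vehicle, for both the backcross and the wild-derived strain alone. Allow four heated and four unheated vials for each combination.
3. Introduce three pairs per vial on day 0 and hold at 25°C.
4. **Starting 24 hours later, give the heated set 30 minutes in 37°C water, repeating on days 3, 5 and 7.** Immerse only three-quarters of each vial, which warms the brood while helping parents survive. Return vials to 25°C each time.
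5. Clear all parents after the last shock and tally adults through day 21.
6. Divide each drug count by the vehicle count from the same heat treatment. Take the lowest dose that leaves no non-carriers and keeps the backcross near 50%. Confirm survivors by PCR. If survival stays much lower, suspect inadequate induction or too much drug.
7. Estimate carrier females per vial as one quarter of the heated vehicle count times the fraction of carriers surviving the drug. Divide your target by that estimate, then add vials for sterile crosses and missed virgins.

**Cautions.** Support for hygromycin comes from a single cassette and site, and other schedules may work better. Your unheated set measures the loss in your own line. Effects on behaviour are not established, so raise the generation used for sleep recordings without drug or heat.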